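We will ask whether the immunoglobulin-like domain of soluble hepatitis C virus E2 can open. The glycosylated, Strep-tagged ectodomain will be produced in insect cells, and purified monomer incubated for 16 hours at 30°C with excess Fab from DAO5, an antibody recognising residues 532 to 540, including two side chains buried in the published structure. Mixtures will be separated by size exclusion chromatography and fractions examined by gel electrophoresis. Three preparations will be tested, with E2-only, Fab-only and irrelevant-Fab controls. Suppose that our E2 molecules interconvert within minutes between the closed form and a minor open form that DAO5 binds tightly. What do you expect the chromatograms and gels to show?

I expect most, and possibly nearly all, of the E2 to move into an earlier-eluting complex with DAO5 Fab. The free E2 peak should shrink or disappear, and surplus Fab should remain at its usual position. Gels of the new peak should show both E2 and Fab, in roughly 1:1 molar proportion. The Fab will run near 50 kDa without reduction, or as chains near 25 kDa with it. E2 alone and Fab alone should keep their original positions, and the irrelevant Fab should produce no shift.

The open form's low abundance might seem to limit the yield, but binding removes it from the equilibrium, and closed molecules then open to replace it. With exchange taking minutes, 16 hours allows many rounds of opening and capture. As a rough illustration, if 1% is open and that state lasts a minute, efficient capture would consume half the E2 in a little over an hour and nearly all of it overnight. Only an extremely rare open state or weak binding would leave most E2 free. A tight complex should also survive the column run.

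Agreement across the three preparations would support the conclusion that soluble E2 can expose these buried residues. The fraction shifted will reflect how much E2 became accessible during the incubation, so it can be very large even though only a small proportion of unbound E2 is open at any moment.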